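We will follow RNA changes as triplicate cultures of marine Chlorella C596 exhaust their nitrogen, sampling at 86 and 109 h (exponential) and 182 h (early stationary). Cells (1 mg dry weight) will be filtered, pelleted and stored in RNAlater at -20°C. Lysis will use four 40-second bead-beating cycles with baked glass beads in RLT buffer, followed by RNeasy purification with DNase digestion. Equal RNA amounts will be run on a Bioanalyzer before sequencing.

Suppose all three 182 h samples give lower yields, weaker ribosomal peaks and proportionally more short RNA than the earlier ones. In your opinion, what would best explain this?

Let's walk the cells through the procedure, looking for something that would damage only the 182 h samples. Filtering and pelleting impose brief stress, but minutes of handling should not remove much of the ribosome pool. RNAlater may enter thick-walled, starved cells more slowly, yet a 1 mg pellet is small, and the salt and cold both suppress nucleases.

Could extraction break the RNA? Bead beating generates heat and shear, but the baked beads should be RNase-free, and the guanidinium in RLT denatures cellular nucleases as each cell opens. The DNase and column steps are the same throughout. The better early profiles show that this procedure can preserve RNA, so we would need substantial starvation-specific nuclease activity surviving in RLT, which is unlikely.

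Could we simply recover less? Tougher walls may resist the beads, and starch or lipid may hinder the column. That could reduce yield, but it would not readily weaken ribosomal peaks at equal RNA loading. RNeasy also loses most RNA below about 200 nucleotides, which works against the short-RNA excess we see.

Meanwhile, cells running out of nitrogen curtail ribosome synthesis and dismantle cytosolic and chloroplast ribosomes to recycle it. Accumulating starch and lipid further lowers RNA per milligram of dry weight.

Our best explanation is therefore real ribosomal RNA turnover during nitrogen starvation, leaving less RNA and proportionally more fragments. We should expect lower integrity scores at 182 h and should not reject those samples on that basis alone.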